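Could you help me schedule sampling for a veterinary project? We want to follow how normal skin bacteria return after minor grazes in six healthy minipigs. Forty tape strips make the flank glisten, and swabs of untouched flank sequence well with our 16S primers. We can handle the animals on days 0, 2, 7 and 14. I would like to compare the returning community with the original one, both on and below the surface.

Most people would swab the glistening patch and call it the deep baseline. That probably goes past the bacteria, leaving a contaminant profile that makes recovery look poor. On human upper buttock, bacterial DNA is undetectable by around 15 strips, so about 10 serve for the reference and 15 for the wound. Even the human findings differ among labs, and you must establish your own counts for pigs.

Start with 16S qPCR on separate patches given 0, 5, 10 and 15 strips, alongside swabs exposed only to air. Extend the series if the signal persists. Your reference is the last depth that reliably beats those blanks. Choose the injury depth separately, bearing in mind that you may not need glistening skin.

On day 0, sample surface, intermediate and deep baselines from individual patches on one flank. Wound three unswabbed patches on the other flank, and use one per return visit so that sampling does not disturb regrowth. Then track weighted UniFrac distance to each pig's own surface and deep profiles, presenting both curves.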